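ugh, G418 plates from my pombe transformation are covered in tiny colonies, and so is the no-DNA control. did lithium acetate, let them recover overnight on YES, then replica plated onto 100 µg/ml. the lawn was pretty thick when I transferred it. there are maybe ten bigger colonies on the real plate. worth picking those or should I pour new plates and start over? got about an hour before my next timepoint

Pick them. Ten bigger colonies are promising if the control has nothing that size. The tiny ones are most likely background from the thick lawn, since G418 selects poorly on crowded cells.

Use your hour to streak all ten to singles on YES with 100 µg/ml G418, touching only the top of each colony. Include the untransformed parent and a known kanMX strain if you have one. Also replica the original plate lightly onto fresh G418, which may uncover more candidates.

After two or three days at 30°C, or your strain's permissive temperature, real transformants should form proper single colonies. If the parent does too, suspect the plates. Repour with fresh G418, added once the agar has cooled to about 55°C, and stick with YES because selection is poor on standard EMM.

If this is an integration, grow the survivors on plain YES and replica back onto G418 to weed out unstable transformants, then check both junctions by colony PCR. You only need one correct clone, though two independent ones are worth freezing.

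Start over only if none passes. In that case, split the cells over more recovery plates, blot off the excess on a spare velvet before transferring, and replica onto G418 again a day or two later.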